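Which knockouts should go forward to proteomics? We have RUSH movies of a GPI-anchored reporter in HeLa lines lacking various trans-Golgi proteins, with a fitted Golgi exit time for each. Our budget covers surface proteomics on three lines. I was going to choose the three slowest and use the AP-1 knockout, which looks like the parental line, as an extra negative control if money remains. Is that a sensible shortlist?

Best answer: Hold the order, because your ranking may discard a real sorting mutant. Cells lacking AP-1 can empty the Golgi on schedule through microtubule-dependent tubules that appear to carry cargo unsorted. That makes the line an unsafe negative control.

Rerun the panel and the parental line with and without 10 µM nocodazole, starting four hours before release and keeping it present. Verify that parental cells still export. Record for two hours, include every scattered stack in a Golgi marker mask, and measure arrival separately. Fit the decline from the peak to F(t) = A·exp(−t/τ) + C, or report the fraction retained if nothing declines.

For each line, calculate τ(knockout)/τ(parental) in both conditions across independent experiments. For AP-1, expect roughly one without the drug and approaching two with it.

Then check for tubules shared by your reporter and the cation-dependent mannose 6-phosphate receptor with microtubules intact. Shortlist using both findings. Nocodazole ratios do not measure shares of normal traffic, and your other factors may not be masked, so test each one.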